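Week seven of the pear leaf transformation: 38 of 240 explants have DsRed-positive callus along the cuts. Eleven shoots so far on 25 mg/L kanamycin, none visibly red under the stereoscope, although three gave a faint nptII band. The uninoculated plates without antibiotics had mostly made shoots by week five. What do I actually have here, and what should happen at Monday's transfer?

You have transformed callus on 16% of explants, but no convincing transgenic shoots yet. The eleven are probably escapes, with faint bands from residual Agrobacterium or chimerism. Transgenic shoots often lag controls by weeks, so keep going, though infected cells under selection may also need different hormones.

On Monday:

1. Move the 38 onto fresh regeneration medium with your usual Agrobacterium control, trimming dead tissue and nonred shoots but leaving red callus attached.
2. Keep kanamycin at 25 mg/L, as pear is sensitive.
3. Keep the three PCR-positive shoots on selection, and check new leaves for DsRed, nptII and a vir gene. Regenerate from any red sectors, and drop the other eight.

Transfer every two to three weeks. If red callus has no buds by week twelve, try half on a different TDZ level and start another batch from young leaves. Changing auxin may help where dose changes don't, though that's uncertain in pear. Split that batch between your current medium and another auxin (say IAA, 0.1 to 0.5 mg/L in 0.1 steps), keep each through shoot formation under selection, and compare red shoots per explant.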